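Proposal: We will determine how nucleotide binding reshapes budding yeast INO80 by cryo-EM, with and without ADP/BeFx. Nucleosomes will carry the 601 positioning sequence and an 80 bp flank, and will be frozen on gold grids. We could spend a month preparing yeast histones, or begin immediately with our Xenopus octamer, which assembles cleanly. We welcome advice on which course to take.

Review: The quicker course pairs an enzyme with a substrate from a distant species. Such a stand-in can bind well and support a reaction while lacking contacts that help the enzyme reach its working shape. A structure then records the pairing as much as the enzyme.

Here the stand-in is the frog octamer, which probably holds INO80 mostly in a ground state. On it, maps with and without ADP/BeFx look alike, so you would be tempted to report that nucleotide changes nothing. On yeast nucleosomes, the analog closes the ATPase lobes and more DNA unwraps.

Spend the month, because histone species is a variable in this experiment. Prepare yeast H2A, H2B and H3. You can keep Xenopus H4, which alters rates by no more than twofold and spares you a difficult purification. Before freezing grids, compare the two substrates on identical DNA, with 40 nM enzyme and 10 nM nucleosomes at 10°C, expecting roughly 45-fold faster sliding with yeast histones. Then collect both nucleotide conditions on the yeast substrate.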